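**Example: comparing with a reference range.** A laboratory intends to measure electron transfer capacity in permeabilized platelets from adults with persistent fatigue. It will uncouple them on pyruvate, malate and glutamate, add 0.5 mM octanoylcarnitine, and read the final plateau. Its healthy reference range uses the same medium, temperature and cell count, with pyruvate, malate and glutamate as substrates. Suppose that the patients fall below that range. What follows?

**Analysis.** One group is measured with an extra ingredient. It is tempting to call that a conservative comparison, on the grounds that more supply could only favour them. But this presumes the direction of the ingredient's effect. If it inhibits, the assay itself creates a deficit that is then attributed to the subjects.

Only the patients' platelets receive octanoylcarnitine, and at 0.5 mM it can reduce uncoupled platelet respiration on these NADH-linked substrates. Normal mitochondria might therefore be reported as impaired. The effect is thinly documented, with no known mechanism or established size, so no standard correction can rescue the comparison. Nor would the drop itself show faulty fatty acid oxidation.

The laboratory should read the patients' plateau before any octanoylcarnitine, or omit it, so that the substrates match those of the reference. Only a shortfall that persists there counts as evidence of reduced capacity. Fatty acid oxidation should be measured for patients and controls in parallel, coupled chambers, as the rise above an ADP and 0.1 mM malate baseline after octanoylcarnitine and cytochrome c.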